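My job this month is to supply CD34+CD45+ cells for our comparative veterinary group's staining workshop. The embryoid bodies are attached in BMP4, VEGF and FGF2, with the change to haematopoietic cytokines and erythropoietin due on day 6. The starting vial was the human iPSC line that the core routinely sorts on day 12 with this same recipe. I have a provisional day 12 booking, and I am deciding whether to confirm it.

A hasty switch to day 7 would apply canine timing to the wrong cells and could leave me short of progenitors. Early collection matters for dog embryoid bodies on this kind of protocol, where double-positive cells appear around days 6–7 and can disappear by day 9. My line is human, and day 12 is already established for it with this recipe. I will confirm the booking, feed as scheduled and sort live, single CD34+CD45+ cells with the usual staining controls. Nothing here calls for a new time course.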